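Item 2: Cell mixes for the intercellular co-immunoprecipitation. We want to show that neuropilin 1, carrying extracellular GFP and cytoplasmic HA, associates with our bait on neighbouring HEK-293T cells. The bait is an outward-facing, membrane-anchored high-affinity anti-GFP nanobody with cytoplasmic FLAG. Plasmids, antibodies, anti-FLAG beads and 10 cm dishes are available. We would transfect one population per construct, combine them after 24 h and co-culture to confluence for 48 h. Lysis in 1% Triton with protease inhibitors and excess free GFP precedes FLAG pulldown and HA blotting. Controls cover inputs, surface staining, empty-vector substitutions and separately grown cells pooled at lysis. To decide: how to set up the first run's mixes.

The comparison carrying your claim is the co-culture against cells pooled at lysis, so contact should be the only relevant difference between them. Both lysates contain two partners that bind tightly, but excess free GFP should occupy vacant nanobody as the membranes dissolve, and the pooled sample will reveal any binding that escapes the block. The GFP could also displace real complexes, although a high-affinity nanobody should release its partner slowly in a cold pulldown. Blotting for HA means the competitor won't be mistaken for prey.

Poor surface delivery and nonspecific sticking to beads are already covered by your staining and empty-vector substitutions. Cells may pull some bound protein off their neighbours during 48 hours together, but that still begins with the intercellular binding you want to demonstrate.

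The co-culture does have one opportunity the pooled cells lack, which is to take up the other population's leftover transfection complexes. A cell expressing both constructs could give a signal without involving a neighbour. By 24 h those complexes have generally lost much of their activity, and washing and replating remove most of what remains, so I regard this as a small risk that calls for care at transfer and no separate experiment.

For the ratio, neither partner has an evident reason to be in excess. Equal numbers give the most contacts between unlike cells in a well-mixed monolayer, so a ratio series would add dishes with little benefit on a first run.

At 24 h, wash each population thoroughly, detach with EDTA, pellet and resuspend as single cells in fresh medium. Mix bait and neuropilin cells 1:1, at roughly 1.5 million of each per 10 cm dish, aiming for confluence within the 48 hours. Set up bait with empty-vector cells and neuropilin with empty-vector cells in the same way. Grow the separate populations at the same total density, pool half a dish's worth of each in the GFP-containing lysis buffer, and go ahead with the pulldown as planned.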